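How can a measurement be accurate and its name be wrong?

Virologists often estimate HIV particle release from the amount of a structural protein in culture fluid. A drug that blocks assembly can raise that amount while particles vanish, probably because loose protein leaves the cells and the antibody detects both forms.

Seaweed chemists often weigh a calcium precipitate and call it alginate. After mild extraction, however, the pellet holds much else, including other polysaccharides. Its weight overstates the yield, and finding the true amount takes an analysis of its sugars.

Both methods collect a mixture and name it after one member.

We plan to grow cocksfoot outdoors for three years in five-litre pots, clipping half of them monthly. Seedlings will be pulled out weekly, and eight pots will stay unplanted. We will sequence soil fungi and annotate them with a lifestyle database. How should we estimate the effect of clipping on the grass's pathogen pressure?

The tempting estimate, all reads labelled "plant pathogen", is also broader than its target. Anything else within such a sum can move it while the target stays still.

| Total | Wanted | Also counted |
|---|---|---|
| Viral protein | Particles | Probably loose protein |
| Pellet | Alginate | Other solids |
| Pathogen reads | Cocksfoot pathogens | Parasites of other plants |

Mosses readily colonise old outdoor pots. Their parasites would inflate apparent pressure on cocksfoot, and could create or mask a clipping effect.

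Most of a treatment difference can come from one taxon, such as Eocronartium, whose likely host is moss. Weeding leaves moss behind, and absence from unplanted pots cannot identify a host, because shade and moisture differ there.

Record moss cover in every pot. Divide each taxon's between-treatment difference in mean relative abundance by the whole guild's difference, and look up the hosts of the leaders. Refit without the dominant taxon and any specialists on other plants, reporting both versions. Pursue a mechanism in cocksfoot only if its plausible pathogens respond.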